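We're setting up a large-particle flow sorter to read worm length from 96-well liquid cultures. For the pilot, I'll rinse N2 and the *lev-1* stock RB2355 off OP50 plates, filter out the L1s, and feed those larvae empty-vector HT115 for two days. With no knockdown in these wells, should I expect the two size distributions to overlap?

Expect RB2355 to read smaller, because it develops far more slowly on HT115 even without RNAi. A background mutation in the copper importer *chca-1*, nearly silent on OP50, is responsible rather than *lev-1*.

Hatch bleached eggs instead of rinsing plates, since just 1% OP50 lessens the delay and could disguise it. Run N2, RB2355, an independent *lev-1* null and any genotyped outcrossed lines on each food separately, checking stages by microscope. Build the assay around a *lev-1* line that matches N2 in pure HT115 wells.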